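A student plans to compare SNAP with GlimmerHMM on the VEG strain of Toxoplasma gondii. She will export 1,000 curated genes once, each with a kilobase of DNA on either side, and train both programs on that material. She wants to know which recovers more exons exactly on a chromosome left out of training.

1. Does identical input make her comparison fair?

No. Relative to 250-base flanks, hers reduce SNAP's exon sensitivity and specificity by up to about ten points, while GlimmerHMM's are almost unaffected.

2. Is that loss large enough to matter?

Yes. It can undo the improvement from training on four times as many genes.

3. What should she export?

She should make one export per program, since short flanks cost GlimmerHMM around five points of per-nucleotide accuracy. SNAP gets 250 bases on each side, and GlimmerHMM keeps 1,000.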